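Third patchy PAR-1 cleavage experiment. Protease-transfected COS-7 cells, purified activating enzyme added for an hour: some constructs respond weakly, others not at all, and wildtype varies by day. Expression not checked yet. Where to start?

Start with expression, since variable transfection or surface delivery best explains a wandering wildtype. Run surface biotinylation and reducing blots on each construct, with and without activator, to check delivery and conversion together.

If expression varies, standardize passage and DNA preps, transfect at 70 to 80% confluence, and include GFP to track efficiency. If the protease is on the surface but uncut, titrate a fresh activator aliquot over a tenfold range on washed, serum-free cells, since serum contains inhibitors. If both look fine, suspect the PAR-1 readout, and normalize to parallel wells given 10 nM thrombin.

Get wildtype reproducible before repeating the panel, and include vector and catalytically dead controls with activator, which may cut PAR-1 itself. If transients stay erratic, make stable pools.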